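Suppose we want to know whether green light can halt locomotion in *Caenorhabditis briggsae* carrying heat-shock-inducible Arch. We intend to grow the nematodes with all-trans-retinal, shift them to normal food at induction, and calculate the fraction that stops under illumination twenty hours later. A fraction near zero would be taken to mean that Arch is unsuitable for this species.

Rejecting Arch on that basis could mistake missing retinal for a species difference. Stopping requires both protein and cofactor, so the fraction depends on feeding as well as expression. In *C. elegans*, it is about 90% at 12–24 hours with continued retinal, but zero after withdrawal within three hours of induction, presumably through depletion of free retinal. Withdrawal at 24 hours is tolerated, though *C. briggsae* may differ. Zero is therefore interpretable only alongside continuously fed animals. Keep part of the induced batch on retinal throughout, score both groups at twenty hours, and judge Arch by the supplemented group.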